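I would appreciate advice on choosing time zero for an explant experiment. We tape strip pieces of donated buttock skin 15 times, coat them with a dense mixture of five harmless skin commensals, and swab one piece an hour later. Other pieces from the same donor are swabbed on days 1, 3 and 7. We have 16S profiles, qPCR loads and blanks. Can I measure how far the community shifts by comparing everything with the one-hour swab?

The one-hour swab is the right reference. Trouble arises when a swab taken after about 15 strips is meant to represent the skin's own deep community. The native bacteria have largely left with the tape by then, so the reads may mostly be contaminants, and a separate patch stripped about 10 times is needed.

You added a dense community after stripping, however. Your starting population sits on the exposed surface, and that population is what you want to follow. A shallower sample of native bacteria would answer a different question.

Proceed with the ordinary analysis. Confirm that the one-hour load exceeds your blanks and that the five applied organisms account for most reads. Then calculate weighted UniFrac distances from each later piece to the same donor's one-hour piece, and plot them against time alongside total load.

Laboratories do not all find the same depletion with stripping. If leftover native bacteria would affect your interpretation, check a stripped, uncoated piece by qPCR in your next run.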